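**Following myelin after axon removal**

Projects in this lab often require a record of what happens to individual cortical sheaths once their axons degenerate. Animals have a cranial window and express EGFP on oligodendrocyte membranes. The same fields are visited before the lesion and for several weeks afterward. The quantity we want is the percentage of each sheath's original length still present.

1. Book the two-photon microscope for every session. Confocal can miss thin membrane joining a degenerating sheath's bright remnants, probably inflating loss.
2. Optimize detection on axonless sheaths, because settings that suit healthy ones may hide weak signal.
3. Trace through dim connections, since they are surviving membrane. Exclude only receded ends and empty gaps beyond about 1.5 µm.
4. Record 100 × current length / original length, so that sheaths are comparable.
5. Cross-check some damaged and healthy sheaths by confocal in the same session, because the bias has never been quantified.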